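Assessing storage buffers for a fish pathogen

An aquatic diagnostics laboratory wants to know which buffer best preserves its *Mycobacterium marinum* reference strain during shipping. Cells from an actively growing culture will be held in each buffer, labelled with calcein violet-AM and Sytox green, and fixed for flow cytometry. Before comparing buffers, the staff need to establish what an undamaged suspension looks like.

Begin by expecting nearly all fresh cells to score as live. Exponential *M. tuberculosis* gives about 90–95% calcein-only and 0–5% Sytox-only after fixation, so a waxy envelope and formaldehyde are poor reasons to settle for 60–70%. A reference set that low would blur the differences between buffers.

Dissolve a vial of calcein violet-AM freshly in 25 µl DMSO. Add 0.5 µl per 100 µl of dilute cells, with 0.2 µM Sytox. Incubate for an hour in darkness, using about 30°C to suit this species. Spin at 2,900 × g for two minutes and resuspend in buffered 4% formaldehyde for 30 minutes.

Gating deserves the most care. Unstained cells supply the calcein threshold, but the Sytox limit must surround the live cluster of a fresh, dual-stained sample, because intact cells acquire some green background. Stained, heat-killed cells define the dead region. If many events remain double-positive, repeat with a younger culture.

The expected range comes from one tuberculosis strain and may shift in a clumpy relative. Verify the assay with mixtures containing 0, 25, 50, 75 and 100% killed cells.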